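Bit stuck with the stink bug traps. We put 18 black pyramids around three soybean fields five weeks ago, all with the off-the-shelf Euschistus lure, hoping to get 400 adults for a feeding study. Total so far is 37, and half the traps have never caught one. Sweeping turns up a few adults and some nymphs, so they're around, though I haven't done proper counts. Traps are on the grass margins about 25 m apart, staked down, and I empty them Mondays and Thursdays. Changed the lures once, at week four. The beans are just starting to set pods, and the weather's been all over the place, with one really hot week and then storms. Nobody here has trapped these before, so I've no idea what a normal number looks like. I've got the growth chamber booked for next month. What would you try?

I'd switch to collecting by hand and start a colony now. You're getting about 0.4 adults per trap per week, so even tripling that won't reach 400 in time. Your best weeks are probably ahead, though, because stink bugs move into soybean as pods form and peak during seed fill.

These are the likely reasons for the low catch, in order.

1. There aren't many in the fields yet. Take four sets of 25 sweeps along each field's edge, then try earlier soybeans, alfalfa, corn edges and weedy margins. Collect wherever you do best.

2. Bugs are arriving but not staying caught. They often settle on plants near the lure, and they can walk out of the tops. Search within a few metres of each trap, clear grass touching it, close gaps and empty it daily. To check for escapes or predation, leave ten marked adults in a few tops overnight. Skip kill strips, since you need healthy insects.

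3. You have other species. The lure works for brown stink bug and several relatives, but don't count on it for green, southern green or brown marmorated. Identify what you sweep.

4. The lures faded in the heat. Put fresh ones in alternate traps for a week, and if those clearly do better, change them all every two weeks.

Plenty of Euschistus in the net beside empty traps points to the traps or lures, while few in either means timing. Move the blank traps to the most advanced beans, near woods or corn.

Keep large nymphs too, as they'll be adults in one to two weeks. Hold them in ventilated boxes at about 25 °C with 16 hours of light to discourage diapause, on washed green beans, raw peanuts and a water wick. Egg to adult takes five to six weeks, so breeding is only a backup.

Aim for 500 to cover deaths and parasitism. If you're well short in two weeks, run the study in batches or ask a lab with a colony for insects.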